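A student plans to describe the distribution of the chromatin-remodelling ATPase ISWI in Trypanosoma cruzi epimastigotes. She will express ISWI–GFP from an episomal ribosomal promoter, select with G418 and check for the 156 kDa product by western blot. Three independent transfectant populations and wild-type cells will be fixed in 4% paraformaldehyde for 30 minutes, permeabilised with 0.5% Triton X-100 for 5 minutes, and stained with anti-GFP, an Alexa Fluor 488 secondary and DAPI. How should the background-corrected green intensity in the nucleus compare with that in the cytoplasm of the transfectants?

ISWI works on nucleosomes, so its natural destination is the nucleus. At 156 kDa, the fusion is far too large to diffuse readily through nuclear pores, which means its distribution will depend on active import and retention on chromatin.

That makes it worth asking whether GFP could hide an import signal or disturb folding. To erase the nuclear enrichment, the tag would have to disable import for most of the protein. Nuclear localisation signals are usually short, exposed stretches that needn't sit at a terminus, GFP folds as a separate domain, and ISWI may also enter with its binding partners. Nothing here points to such a failure. The western blot won't prove correct folding, but it will reveal substantial cleavage to free GFP, which would spread through both compartments.

Episomal expression is the other consideration. Copy number varies between cells, and the highest expressers could accumulate some surplus protein in the cytoplasm. However, the nucleus occupies only a small fraction of the cell, so even a sizeable cytoplasmic pool would be dilute. This is likely to vary the contrast between cells without reversing it. The fixation and Triton treatment should give the antibodies adequate nuclear access.

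She should see clearly higher background-corrected green intensity in the nucleus than in the cytoplasm in all three populations, plausibly by severalfold as a rough estimate, with wild-type cells showing only faint background. The nucleolus may be dimmer than the surrounding nucleoplasm. When measuring, she should outline the rounder, paler DAPI-stained nucleus and exclude the bright, bar-shaped kinetoplast, where no enrichment is expected.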